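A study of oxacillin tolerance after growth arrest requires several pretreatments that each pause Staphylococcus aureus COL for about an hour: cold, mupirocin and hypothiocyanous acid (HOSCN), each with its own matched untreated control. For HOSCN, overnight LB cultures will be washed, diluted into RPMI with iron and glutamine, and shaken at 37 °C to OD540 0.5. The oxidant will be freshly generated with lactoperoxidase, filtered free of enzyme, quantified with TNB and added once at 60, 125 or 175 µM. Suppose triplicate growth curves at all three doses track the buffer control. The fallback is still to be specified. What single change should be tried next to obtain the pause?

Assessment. Flat responses at all three doses would mean either that the oxidant disappears before reaching the cells or that they remove it faster than it does harm. A faulty stock is improbable, since it is freshly made and quantified with TNB. Scavenging by RPMI is also a weak explanation. HOSCN is strongly selective for thiols, reacts poorly with methionine and glutamine, and encounters mainly cystine plus only a few micromolar glutathione in this medium.

Cellular removal is more persuasive. S. aureus has a dedicated HOSCN reductase, MerA, backed by bacillithiol and thioredoxin, and all depend on a continuing supply of reducing equivalents. RPMI provides about 11 mM glucose, which can regenerate NADPH rapidly through the pentose phosphate pathway. A culture at OD540 0.5 could therefore clear a single addition with no visible interruption of growth.

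Raising the dose is the obvious response, but enzymatic preparations generally reach only one or two millimolar. A severalfold increase would make the stock a large fraction of the culture volume, and the flat curves give no indication of how much is enough. Treating fewer cells would increase the oxidant per cell, although it would also make a short pause harder to resolve optically while leaving each cell's defences fully fuelled.

Changing the medium addresses that fuel directly. LB contains very little sugar, so cells growing on its peptides should be less able to accelerate NADPH production. Rich broth would quench hypochlorous acid, but autoclaved, aerated LB should hold few free thiols to consume HOSCN. Because each pretreatment has its own matched control, a different medium in this arm would leave its tolerance comparison valid.

The next attempt should therefore replace RPMI with LB, keeping the density and three doses unchanged. A pause is judged more likely than not, most plausibly at 175 µM, though its duration is uncertain.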